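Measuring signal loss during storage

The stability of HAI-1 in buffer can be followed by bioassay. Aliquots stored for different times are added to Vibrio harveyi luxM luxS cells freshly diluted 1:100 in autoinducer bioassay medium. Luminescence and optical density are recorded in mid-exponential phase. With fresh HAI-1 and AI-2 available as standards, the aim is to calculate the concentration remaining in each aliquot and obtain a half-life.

Include 0.1–0.25 µM AI-2 in every assay well, and quantify HAI-1 by the extra light it produces. Alone, even intact HAI-1 is likely to give only about a thousandth of the AI-2 response, so a good sample could appear degraded. Young cultures contain little endogenous CAI-1, and their unoccupied receptors keep the common relay phosphorylated and luminescence repressed.

Calculate R as blank-corrected light divided by optical density. Plot R(standard + AI-2) − R(AI-2) against the concentration of fresh D-HAI-1. Expect light to roughly double at most, with the effect already saturated by about 0.1 µM HAI-1. Dilute standards and samples until they fall on the rising part of the curve. Interpolate, correct for dilution, and plot the natural logarithm of concentration against storage time. A straight line of slope −k gives a half-life of ln(2)/k.

Because experience varies among laboratories, first test fresh standard with and without AI-2. Keep the reading phase fixed, since CAI-1 accumulating in older cultures may strengthen the HAI-1 response and invalidate the calibration.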